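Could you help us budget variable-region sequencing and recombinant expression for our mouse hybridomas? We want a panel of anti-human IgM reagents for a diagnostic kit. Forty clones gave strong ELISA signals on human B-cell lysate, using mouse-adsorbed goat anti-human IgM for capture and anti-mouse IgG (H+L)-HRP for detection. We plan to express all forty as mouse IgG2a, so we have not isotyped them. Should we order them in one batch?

Hold the order until you know how many actually bind. Your capture serum may pick up mouse IgM despite adsorption, and an H+L conjugate detects IgM through its light chains. You could be paying to reformat irrelevant antibodies.

1. Isotype all forty, and reassay them with and without lysate using both your conjugate and protein G-HRP, which does not see IgM. Use F(ab')2 capture for protein G, or it will bind the goat coat itself.
2. Include nonspecific mouse IgM and IgG at supernatant levels. This problem is only thinly documented and depends on the lot, so look for an IgM signal requiring coat but no lysate. Protein G should lose that signal while retaining a known IgG binder.
3. Advance the lysate-dependent IgGs, including weak ones that only your original conjugate detects.
4. Advance an IgM only if it binds directly coated human IgM.
5. Verify the shortlist on purified antigen and on IgM-positive and IgM-negative cells to exclude co-captured targets.

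Then budget a single batch for the clones that pass.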